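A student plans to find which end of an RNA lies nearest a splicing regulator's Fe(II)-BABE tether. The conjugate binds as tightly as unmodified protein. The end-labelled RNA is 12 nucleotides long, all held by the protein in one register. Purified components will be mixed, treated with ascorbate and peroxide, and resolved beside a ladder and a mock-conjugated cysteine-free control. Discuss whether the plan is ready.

Model answer: Damage to binding from conjugation is the obvious concern, but affinity is unchanged.

The design does place a splicing regulator on naked RNA without competitors. Where spare sequence is exposed, a loosely specific protein can occupy weak sites and generate misleading cuts. On long pre-mRNA, about 9% nuclear extract with ATP, creatine phosphate and tenfold excess conjugate can therefore clarify the map, probably by masking those sites.

That problem requires somewhere else to bind. This RNA is wholly occupied in a single register, so extract would have nothing to mask and would still introduce scavengers. The plan is ready. The student should use purified components, add fresh cleavage reagents, and locate the bands enhanced over the control against the ladder.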